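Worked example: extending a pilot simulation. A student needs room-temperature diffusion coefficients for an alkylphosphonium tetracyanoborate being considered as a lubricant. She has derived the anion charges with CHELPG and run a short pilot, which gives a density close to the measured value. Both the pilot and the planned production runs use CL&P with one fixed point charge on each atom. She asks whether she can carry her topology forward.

She can. CHELPG charges on tetracyanoborate become a concern when the model is converted to Drude-polarizable CL&Pol, where they can cause anion clustering and severalfold slower diffusion. That conversion calls for atomic dipole moment corrected Hirshfeld (ADCH) charges, with Lennard-Jones scaling restricted to cation–anion pairs. Her model has no induced dipoles, so this gives her no reason to replace the conventional charges.

She should proceed in the ordinary way. After confirming that equivalent atoms carry equal charges and that the box is neutral, she equilibrates at constant pressure and runs production at the mean volume. From unwrapped coordinates, she calculates the center-of-mass mean squared displacement of each ion type. She then finds the interval over which it grows linearly with time and takes D as one sixth of the slope. Independent runs provide the uncertainty.

Her report should compare the values with any available measurements and note that fixed-charge models with full ionic charges commonly underestimate ionic liquid mobility. The charge scheme needs revisiting if she later adds polarization.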